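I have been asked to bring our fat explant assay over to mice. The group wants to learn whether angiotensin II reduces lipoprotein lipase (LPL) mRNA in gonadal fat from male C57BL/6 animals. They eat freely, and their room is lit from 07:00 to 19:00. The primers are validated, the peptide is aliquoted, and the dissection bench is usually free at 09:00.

Taking that slot could leave me with a negative I cannot interpret. Even in fed male rats, perirenal fat shows LPL suppression when removed six or twelve hours after lights-on, and none detectable at lights-on or mid-dark. Responsiveness follows the level of the relay protein phospholipase C β4 (PLCβ4). Two hours after lights-on is untested and uncomfortably near a time that fails.

That knowledge is slender and may not transfer to mice or another depot. I will make 13:00 my provisional choice and check it.

I will collect pilot tissue at 07:00, 13:00, 19:00 and 01:00, with food available throughout, and freeze a piece from each mouse for PLCβ4 blotting. The remainder gets vehicle or 1 µM angiotensin II for 18 hours after an identical preincubation. For each mouse, I will subtract reference Ct from LPL Ct, then subtract the vehicle value from the treated value. Comparing these ΔΔCt values directly across times will show when to collect, with positive values indicating suppression. Their scatter will set my group size.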